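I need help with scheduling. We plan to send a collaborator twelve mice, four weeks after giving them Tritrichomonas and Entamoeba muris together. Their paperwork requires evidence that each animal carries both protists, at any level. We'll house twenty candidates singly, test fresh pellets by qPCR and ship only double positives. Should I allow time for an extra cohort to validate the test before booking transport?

A cage mate's droppings are the usual source of doubt, but single housing removes that.

You are inferring something about the gut from its output, and in these mice that can go wrong. Fecal Tritrichomonas can look undiminished while cecal burden falls, probably because shedding misrepresents the resident population. Anyone explaining weaker tuft transcripts must measure cecal burden, which tracks them, before invoking metabolism or suppression. Ileal qPCR and cecal succinate are poor substitutes.

Your mice may well have that hidden decline, but it could only matter if the answer depended on how many protists they carry. A mouse with a reduced burden still meets a requirement for carriage at any level, and feces are suitable for confirming colonization.

Skip the extra cohort. Test the pellets in week four, and book transport once you have twelve double positives.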